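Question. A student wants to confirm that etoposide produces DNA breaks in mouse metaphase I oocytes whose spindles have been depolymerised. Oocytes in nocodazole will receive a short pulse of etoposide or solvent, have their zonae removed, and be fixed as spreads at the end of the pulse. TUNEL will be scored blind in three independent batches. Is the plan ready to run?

Model answer. The plan measures a target through enzyme access while disturbing the structure around it. Such assays underestimate whenever a treatment buries the sites to be labelled. With nocodazole and etoposide, this could make broken chromosomes appear mended: damaged bivalents left to recover without microtubules become disorganised, and their TUNEL signal can fall below that of repairing controls, probably through reduced labelling.

However, that misleading fall develops during recovery, and this student allows none. TUNEL still rises immediately after damage in nocodazole. An immediate sample cannot vouch for later ones, but it is exactly what this question requires.

The plan is ready. The student should label both groups together, compare etoposide with solvent within each batch, and take a consistent increase as evidence that breaks were induced.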